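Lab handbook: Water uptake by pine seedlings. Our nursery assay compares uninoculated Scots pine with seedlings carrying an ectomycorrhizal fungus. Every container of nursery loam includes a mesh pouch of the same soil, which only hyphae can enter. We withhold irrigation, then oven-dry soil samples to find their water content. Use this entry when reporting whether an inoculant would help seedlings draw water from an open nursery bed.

1. Pack replicate fungus-free cores, 5 cm tall, at container density, half with mesh at mid-height. Even snugly packed mesh can act as a partial air gap in drying loam, stranding water in control pouches and inflating the treatment difference.
2. Saturate the cores and evaporate from the top, logging tensiometers 1.25 cm above and below mid-height and weighing twice daily. A larger potential difference with mesh at similar flux reveals a barrier. If none appears across your drying range, skip the correction.
3. Sample inside and outside every pouch, since inoculated containers may be drier throughout.
4. Convert outside moisture to potential with the retention curve. Treat it as the upper reading, and convert the corresponding lower readings into mesh and no-mesh moisture predictions. Flag extrapolations.
5. Compare both treatments with these baselines, allowing for scatter, distance and drying rate. Controls should match the mesh prediction. Colonized pouches matching the no-mesh prediction need only have regained normal flow, so only further drying suggests additional benefit.
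6. Repeat for each soil, because evidence is sparse and hyphal bridging is inferred.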